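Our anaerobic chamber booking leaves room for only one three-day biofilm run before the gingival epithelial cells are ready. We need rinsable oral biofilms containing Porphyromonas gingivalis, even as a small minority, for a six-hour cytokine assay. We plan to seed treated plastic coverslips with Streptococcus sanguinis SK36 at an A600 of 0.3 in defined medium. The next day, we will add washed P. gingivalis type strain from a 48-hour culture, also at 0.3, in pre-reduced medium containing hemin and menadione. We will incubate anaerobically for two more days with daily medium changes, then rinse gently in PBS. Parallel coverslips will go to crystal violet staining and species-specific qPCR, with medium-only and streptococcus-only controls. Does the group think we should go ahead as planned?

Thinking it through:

Streptococcus sanguinis can suppress P. gingivalis by releasing hydrogen peroxide, but its pyruvate oxidase needs oxygen, consuming one molecule for each peroxide made. Air-saturated medium holds about 200 µM oxygen, whereas medium equilibrated with a chamber at tens of parts per million holds well under 1 µM. Inhibition generally takes tens to hundreds of micromolar peroxide. Any made before the second species arrives would largely leave with the spent medium, and it could not be replenished anaerobically.

Acid is another possibility, since streptococci ferment sugar without oxygen. Each 10 mM of glucose can yield up to 20 mM lactate, comparable to ordinary buffer concentrations, and P. gingivalis grows poorly below about pH 6.5. Growth could therefore slow between feeds, depending on the recipe. However, daily changes reset the pH, and the aim requires only that a minority population remain. Attached cells need not multiply to be present or to stimulate epithelial receptors over six hours.

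Retention through medium changes and rinsing is then the main numerical question. An absorbance of 0.3 represents a few hundred million cells per millilitre. If only one in a thousand stayed attached from a millilitre of inoculum, a coverslip would still carry a few hundred thousand, far above a typical qPCR detection limit. S. sanguinis is an effective early coloniser, P. gingivalis adheres to oral streptococci, and a gentle rinse should mainly remove loose cells. Crystal violet will show retained biomass, while qPCR against the streptococcus-only control will establish the second species' presence.

A 48-hour inoculum may be entering stationary phase, but this is a routine age for this slow organism. Even a twelve-hour lag would leave thirty-six hours in reduced medium with its required hemin and menadione, and the large starting population makes expansion unnecessary.

The single run is likely to deliver rinsable biofilms containing enough P. gingivalis for the stated purpose, so the group should use the chamber booking and proceed as planned.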